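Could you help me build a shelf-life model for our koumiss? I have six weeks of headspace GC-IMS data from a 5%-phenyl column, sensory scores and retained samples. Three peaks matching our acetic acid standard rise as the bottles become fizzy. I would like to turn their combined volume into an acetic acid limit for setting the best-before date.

Validate those peaks before modelling. Ethyl acetate plus diacetyl can mimic them, and even 700 mg/L of acid may give no signal. Laboratories disagree on the overlap, so run all three standards and ethanol yourself.

Next, assay your retained samples and measure a low-yeast fermented milk containing at least as much acetic acid. If the peaks are missing there, base your limit on the assay, and treat those matching aroma standards as tentative aroma markers. If diacetyl overlaps the acid, try a polar column or a drift tube near 120 °C.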